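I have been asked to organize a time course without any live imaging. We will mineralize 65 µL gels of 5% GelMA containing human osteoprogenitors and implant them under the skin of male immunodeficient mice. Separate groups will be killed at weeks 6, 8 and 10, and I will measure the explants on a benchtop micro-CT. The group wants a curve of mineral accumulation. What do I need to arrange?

The usual plan would be to implant the cultured gels as they are and let the later groups accumulate mineral, but that would give me three sets of blank scans. Without added BMP-2, these gels lose their mineral under mouse skin and make no bone. The signal is gone after roughly five weeks, going by limited observation, and my first harvest comes after that.

Scanning explants changes nothing, since the loss happens in the animal. My design would also hide the decline, because I see each gel only once. I could easily blame the cells or the scanner.

What I need is BMP-2 at implantation, starting at 22.5 µg in 40 µL fibrin glue per gel. It induces bone with marrow, and mineralized volume increases for about two months. My harvests would catch only the end of that rise, so an earlier group would improve the curve.

I will load every gel with BMP-2, add a week 3 harvest, and analyze all explants at one threshold.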